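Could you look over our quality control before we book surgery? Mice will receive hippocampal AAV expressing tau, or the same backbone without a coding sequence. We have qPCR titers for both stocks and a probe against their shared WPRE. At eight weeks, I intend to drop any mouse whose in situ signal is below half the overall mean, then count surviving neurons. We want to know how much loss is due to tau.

Remove that cutoff, because it could discard properly injected controls. Transcripts lacking an open reading frame tend to appear as faint dots, while coding transcripts fill cells, probably because the RNAs are retained or degraded differently. Neither neuron loss from tau nor a larger control dose can be relied on to close the gap.

1. Retiter by droplet digital PCR and match doses. Adding control vector to brighten staining risks gliosis.
2. Write down now that dimmer controls are expected, and do not normalize neuron counts to signal.
3. Choose a threshold that picks up single dots in pilot sections against uninjected tissue.
4. Trace the region containing labeled cells through serial sections. Divide its area inside the hippocampus by total hippocampal area, and investigate missing or misplaced labeling.
5. To quantify delivery, assay vector DNA in additional mice before neurons start dying.

These safeguards are unvalidated, and the expectation rests on little evidence, so check both patterns in your pilot at high power with a nuclear counterstain.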